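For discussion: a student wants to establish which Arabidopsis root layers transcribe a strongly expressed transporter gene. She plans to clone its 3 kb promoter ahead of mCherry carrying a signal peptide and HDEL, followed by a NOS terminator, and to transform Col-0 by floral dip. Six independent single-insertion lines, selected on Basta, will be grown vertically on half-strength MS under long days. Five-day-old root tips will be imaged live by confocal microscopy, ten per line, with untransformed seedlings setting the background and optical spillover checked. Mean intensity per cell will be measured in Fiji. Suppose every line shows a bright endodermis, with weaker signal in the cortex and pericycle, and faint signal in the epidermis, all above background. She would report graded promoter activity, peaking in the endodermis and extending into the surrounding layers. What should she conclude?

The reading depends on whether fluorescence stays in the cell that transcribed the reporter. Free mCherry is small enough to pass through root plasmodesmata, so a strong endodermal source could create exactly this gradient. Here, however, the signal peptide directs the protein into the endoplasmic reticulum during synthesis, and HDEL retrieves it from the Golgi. But does all the product take that route? The construct's design cannot tell us. It has been found experimentally in Arabidopsis roots that ER-targeted mCherry can also yield free protein, which spreads into neighbouring cells. The cause is unsettled and the evidence limited. The halo may be negligible with weak promoters or symplastically isolated cells, and ER-targeted CFP can stay confined. Here, though, a strong promoter drives mCherry in a well-connected root tip, so movement could produce the whole gradient.

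She should report endodermal activity and treat the other layers as unproven until she images thin sections through their nuclei, with exposure set for the dim cells. A network and ring around a dark nucleus support local expression, whereas filled nuclei and cytoplasm suggest imported protein.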